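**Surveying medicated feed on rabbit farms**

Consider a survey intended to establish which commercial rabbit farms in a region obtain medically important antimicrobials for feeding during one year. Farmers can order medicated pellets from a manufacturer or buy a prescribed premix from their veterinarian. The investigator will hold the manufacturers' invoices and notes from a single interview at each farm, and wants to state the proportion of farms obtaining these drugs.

Agreement between these sources does not establish completeness. Direct veterinary sales bypass the manufacturer, and interviews can overlook the same buyers for reasons not yet understood. The undercount is established for Québec dairy herds, so its presence in rabbits must be checked.

Obtain prescriptions and premix sales from all the farms' veterinary practices. For medically important drugs, trace each prescription to a delivery, a veterinary sale or no purchase, then compare buyers with the list one farm at a time. Add those missing. Where veterinary records are unobtainable, state the proportion as a lower bound.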